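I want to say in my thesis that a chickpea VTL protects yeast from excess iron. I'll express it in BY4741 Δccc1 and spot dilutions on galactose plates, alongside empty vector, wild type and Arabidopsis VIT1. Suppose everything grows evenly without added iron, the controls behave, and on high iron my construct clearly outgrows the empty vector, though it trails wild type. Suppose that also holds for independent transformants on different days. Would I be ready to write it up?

A working VTL can look inactive in the wrong yeast background. Medicago VTL4 and VTL8 partially rescue Δccc1 in DY150, a W303 derivative, yet give no rescue in BY4741. So if my chickpea construct grew no better than empty vector, I would have to call that inconclusive and repeat it in DY150 Δccc1 on 5 mM FeSO4.

But the outcome I'm imagining is a rescue. The trouble with BY4741 is that it can hide activity, and here the activity would be in plain view. Even growth without added iron would show that I had spotted comparable amounts of healthy cells. Poor growth of the empty-vector mutant beside wild type would show that the iron was selective. Agreement among independent transformants would argue against one odd clone. Trailing wild type is no objection either, since partial rescue is all that VTL4 and VTL8 give.

With those plates I would need no second background. I'll photograph the full dilution series with its controls, name the strain and iron dose, and report partial complementation.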